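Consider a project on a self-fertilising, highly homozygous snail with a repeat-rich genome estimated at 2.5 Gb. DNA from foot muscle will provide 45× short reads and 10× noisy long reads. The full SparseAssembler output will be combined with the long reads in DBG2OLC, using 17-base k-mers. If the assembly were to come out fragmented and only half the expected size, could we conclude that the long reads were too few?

Begin by noticing that the method recognises neighbours indirectly, through features they have in common, and that nobody has vetted those features. Sharing a feature is good evidence of adjacency only when it is real and unique. Otherwise the matching becomes confused, and the outcome can look just like a shortage of data.

In this project, the features are short-read contigs. Those of excessive depth probably merge many repeat copies, and so associate long reads from distant loci. Shallow ones are often mistakes, and tiny ones hold few useful k-mers. The conclusion would therefore be premature, and might prompt needless sequencing. Whether the snail's assembly is limited in this way has to be tested.

Draw a scatter plot of contig depth against length, and locate the single-copy band among the long contigs. If it centres on 28, for example, begin by keeping depths of 14 to 42 and lengths above 300 bp. Such pruning can eliminate most contigs and about 40% of their bases while increasing both final length and N50. Repeat the assembly with the same settings, recomputing the compressed reads with `LD 0`. Repeats will remain incomplete, but if both measures rise, and BUSCO and read mapping reveal no added duplication or misjoins, the contig set was part of the limitation.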